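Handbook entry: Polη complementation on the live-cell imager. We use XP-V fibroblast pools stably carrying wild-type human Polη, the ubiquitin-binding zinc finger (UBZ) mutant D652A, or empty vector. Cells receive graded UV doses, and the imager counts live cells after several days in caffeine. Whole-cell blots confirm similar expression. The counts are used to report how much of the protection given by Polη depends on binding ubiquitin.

1. Add a pool expressing residues 1–511 with a C-terminal nuclear localization signal. This protein lacks the whole UBZ yet rescues considerably. Point mutants can accumulate poorly on chromatin and rescue much worse, so D652A alone may exaggerate the need for binding.

2. Add full-length Polη mutated only in the PCNA-binding box PIP2, because truncation removes that too.

3. Compare a full-length PIP1/PIP2/PIP3 mutant with the truncation mutated in PIP1 and PIP3, because these boxes can mask a UBZ contribution. Weaker rescue by the latter supports one.

4. Blot every pool's chromatin, with and without UV, after detergent extraction and micrococcal nuclease release. Imaged foci cannot replace this, since PIP2 mutants rescue without them.

5. Find each dose leaving 37% survival and report (PIP2 mutant − truncation)/(wild type − vector). Call this approximate, since RAD18-binding, REV1-binding and regulatory sites are also deleted.

6. If D652A is depleted from chromatin and underperforms the truncation, list its extra defect separately. Both proteins lack ubiquitin binding, so that loss cannot explain the gap.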